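Dear student,

A cell biologist naturally assumes that cells crossing a porous membrane will be waiting underneath to be counted. In long assays, however, some drop into the well below. A treatment that loosens attachment can therefore seem to block migration when just as many cells have crossed.

Brain imagers discard corrupted frames, then check motion in those remaining. That check omits the worst movements, and connectivity estimates can still depend on how much each person lost. In both fields, the leftovers conceal how unequally material was removed.

Now to your proposal.

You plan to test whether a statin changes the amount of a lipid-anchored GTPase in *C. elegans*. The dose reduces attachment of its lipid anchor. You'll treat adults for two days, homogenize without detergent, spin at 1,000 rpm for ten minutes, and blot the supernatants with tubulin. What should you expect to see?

Your supernatant is the counted underside, or the retained frames, and your pellet is the neglected well. Here, though, loosening attachment should move the target into the measured fraction. I suspect your treated band will rise even if the total stays constant, tempting you to report accumulation.

In these homogenates, even 1,000 rpm can bring down enough of a membrane-associated protein, unequally enough between genotypes, to imitate a twofold change. Check your drug by treating the spin as a fractionation. Boil about 100 worms per group in 60 µl of SDS sample buffer and blot them uncleared. Unlike corrupted frames, your discarded material is perfectly measurable, so also resuspend each homogenate's pellet to its supernatant's volume and load equal volumes. A smaller pelleted share with an unchanged total would mean redistribution.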